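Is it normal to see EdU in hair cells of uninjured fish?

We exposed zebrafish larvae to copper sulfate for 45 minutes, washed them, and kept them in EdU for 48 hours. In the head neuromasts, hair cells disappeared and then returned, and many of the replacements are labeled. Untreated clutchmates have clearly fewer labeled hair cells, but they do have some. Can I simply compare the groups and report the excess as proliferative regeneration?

Yes, that comparison is appropriate. Larval neuromasts are still growing, so a few labeled hair cells in each control neuromast are expected.

The thing to check in this assay is whether the label was present when precursors responded. During prolonged damage, such as a day in gentamicin, many may complete S phase before the wash. Adding EdU afterward can then make injured and control fish look alike, which is why it should accompany the drug in those experiments. Your copper treatment ended after 45 minutes. With the proliferative peak expected roughly 12 to 21 hours after injury, your incubation covered the right period, and there is no reason to change it.

Count cells carrying both EdU and your hair cell marker throughout each stack, using the same head neuromasts in all animals. Treat each larva's average as one observation, and report both group means and their difference with a confidence interval. Show the loss and return of total hair cells alongside, so readers can see the extent of recovery as well.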